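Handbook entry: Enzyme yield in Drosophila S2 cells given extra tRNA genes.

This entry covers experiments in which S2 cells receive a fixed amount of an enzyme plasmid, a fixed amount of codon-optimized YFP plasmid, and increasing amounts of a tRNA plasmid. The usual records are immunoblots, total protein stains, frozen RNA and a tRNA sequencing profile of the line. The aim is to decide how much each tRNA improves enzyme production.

Each band reflects DNA delivery, expression from that DNA, and sample loading. Because YFP and the enzyme draw on one tRNA pool, dividing one by the other can cancel a real gain. Codon optimization is no guarantee against this. In HEK293 cells, extra tRNA-Thr(UGU) raises an optimized GFP that barely uses its matching codon. That evidence covers one tRNA in one line, so test S2 cells directly.

1. Rank the tRNAs from the sequencing profile, because gene copy number predicts abundance poorly.
2. Count every codon for the relevant amino acid in both genes, since conventional assignments may miss responsive codons.
3. Vary one tRNA per series, because tRNA genes delivered together may compete for expression.
4. Run a series with YFP but no enzyme, since the enzyme construct could affect YFP. Add unrelated tRNAs to test specificity.
5. Divide enzyme signal E by total protein P, and calculate [E(d)/P(d)] / [E(0)/P(0)] at each dose d. This choice of denominator matters most. An endogenous protein can replace P once it proves stable against the stain.
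6. Repeat the calculation for YFP and report it as a result. Normalize to YFP only if it is flat across doses. If both proteins doubled, their ratio would show no benefit at all.
7. Average independent transfections, because loading corrections do not account for delivery. Measure plasmid uptake if you suspect it changes with dose.
8. Quantify both mRNAs against an endogenous transcript and calculate protein per mRNA, since transcript levels may rise too. A shift toward heavier polysomes would support an effect on translation.
9. Compare any synonymous enzyme variants by how strongly they respond, because a recoded version may still benefit.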